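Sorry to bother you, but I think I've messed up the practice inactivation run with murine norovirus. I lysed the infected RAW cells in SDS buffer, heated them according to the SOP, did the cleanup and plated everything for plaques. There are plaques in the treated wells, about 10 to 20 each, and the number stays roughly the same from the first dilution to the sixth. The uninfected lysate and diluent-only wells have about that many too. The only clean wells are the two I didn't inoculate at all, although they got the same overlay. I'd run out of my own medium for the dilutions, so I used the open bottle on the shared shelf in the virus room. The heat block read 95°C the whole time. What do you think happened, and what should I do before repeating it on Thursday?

My bet is that the shared medium is contaminated with norovirus. Survivors from your lysate would fall with each dilution, whereas virus in the diluent gives the same count everywhere, including the diluent-only wells. The clean uninoculated wells largely clear your cells and overlay. Your inactivation may well have worked, but this run can't show it, so treat the samples as infectious.

Label the bottle, take it out of use and tell your supervisor today, since other people's experiments may be affected. If you have cells ready, plate the suspect medium beside fresh medium, using clean pipettes and filter tips. Add fresh medium handled with your original pipettes, as those are the next suspect. Plaques take about two days, and finding them only with the shared medium would settle it.

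For Thursday, use unopened medium and fresh cleanup reagents, and disinfect the cabinet and pipettes with your lab's approved norovirus disinfectant, since ethanol alone is less dependable than bleach. Aliquot your diluent before opening any virus, change tips at every dilution, and plate diluent-only wells both first and last. Plaques only in the last set would point to carryover during handling. Keep the SDS and heating steps as they are.

There's no need to apologise, either. You included exactly the controls that catch this.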